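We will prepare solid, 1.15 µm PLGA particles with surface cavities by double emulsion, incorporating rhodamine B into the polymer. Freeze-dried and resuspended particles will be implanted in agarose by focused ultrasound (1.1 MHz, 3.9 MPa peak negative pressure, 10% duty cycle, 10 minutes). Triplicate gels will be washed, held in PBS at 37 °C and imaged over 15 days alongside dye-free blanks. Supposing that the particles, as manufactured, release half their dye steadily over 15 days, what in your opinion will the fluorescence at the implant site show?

The obvious expectation is that the implanted particles stay lodged in the agarose while released rhodamine B diffuses away, so the site fades gradually to about half its starting brightness.

Implantation could undo this if cavitation shattered the particles or stripped out their dye. Bubbles in the surface cavities will collapse violently at 3.9 MPa, but these are solid polymer particles with dye distributed through the matrix, so there is no thin shell to rupture or liquid reservoir to empty. Micron-sized solids are also difficult to break further, making local surface damage more plausible than wholesale fragmentation. The ultrasound is on for only 60 seconds in total, very little time to extract dye that otherwise takes weeks to escape. Any surface dye it frees should mostly leave with the wash, lowering the starting signal slightly without much changing the later slope.

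The straightforward expectation should therefore hold. After subtracting the blanks, expect a localised signal that declines steadily to roughly half its post-wash value by day 15.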